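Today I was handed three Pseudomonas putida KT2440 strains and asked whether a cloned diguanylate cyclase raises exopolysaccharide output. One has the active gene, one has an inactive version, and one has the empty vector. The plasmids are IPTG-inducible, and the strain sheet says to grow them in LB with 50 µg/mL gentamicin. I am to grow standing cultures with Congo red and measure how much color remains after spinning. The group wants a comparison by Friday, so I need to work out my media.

My instinct is to keep selection on throughout, but gentamicin can precipitate Congo red. That dye would pellet with the cells, and I would score it as polysaccharide binding. Putting the drug in my reference tube would not reliably fix this, because less soluble dye would remain and cells might change how much falls out. So gentamicin belongs in the overnights only.

1. I will grow selective overnights, pellet them, and resuspend them in antibiotic-free LB.

2. Meanwhile, I will incubate and spin sterile dye medium alone, with IPTG, and with gentamicin. Red sediment or a weaker supernatant means interference, and my final medium must show neither. The evidence on gentamicin is only qualitative, so this separate test also lets me see it for myself.

3. I will start all three strains at OD600 0.05 in LB with 40 µg/mL Congo red and IPTG, without gentamicin.

4. I will include cell-free dye medium and an undyed culture of each strain, likewise without the drug.

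5. Everything will incubate together, unshaken. Afterward I will disrupt the pellicles, centrifuge for five minutes at 14,000 × g, and read the supernatants at 490 nm against LB.

6. My percent bound will be 100 × [1 − (S − B)/C], with S for the sample, B for its undyed culture, and C for the cell-free dye medium. I will normalize to biomass if growth is uneven.

7. I will plate dispersed endpoint cultures on agar with and without gentamicin. The selective count divided by the nonselective count gives plasmid retention.

Plasmid loss would tend to make the cyclase look weaker than it is. If loss is heavy or differs among strains, I will shorten the incubation. Failing that, I can integrate the constructs or move to a marker whose antibiotic passes my sterile tube test.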